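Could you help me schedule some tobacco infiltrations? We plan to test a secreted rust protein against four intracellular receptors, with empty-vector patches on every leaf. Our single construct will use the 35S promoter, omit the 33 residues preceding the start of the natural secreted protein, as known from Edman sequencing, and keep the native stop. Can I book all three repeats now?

Most people would worry about Agrobacterium itself injuring the leaves, but your empty-vector patches will reveal that. What caught my eye was the size of the deletion, since cutting away one activity can cost a protein another. When software places a cleavage site that far in, the trimmed effector can go unrecognised, probably because the cut has strayed into the mature protein.

That requires removing something the natural effector retains. Your boundary comes from sequencing the secreted protein itself, so you are discarding only what the fungus discards.

Go ahead with the one construct and book three independent batches of plants. Include the usual receptor-only and effector-only patches and a known recognised pair, rotate their positions between leaves, and score each batch at the same interval.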